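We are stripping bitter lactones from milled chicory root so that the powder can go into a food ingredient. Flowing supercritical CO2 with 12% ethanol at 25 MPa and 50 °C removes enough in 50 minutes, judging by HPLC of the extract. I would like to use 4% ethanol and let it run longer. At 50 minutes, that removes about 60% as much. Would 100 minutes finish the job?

That depends on whether lactones are still emerging at 4% after 50 minutes. Simple extrapolation assumes that both fluids can remove the same total, but the weaker one may stall with bitterness still in the root. It might instead nearly catch up. Neither pattern holds everywhere, so test your powder.

Collect fractions at both ethanol levels for at least 100 minutes, calibrating for the dilute ones. Plot cumulative mass removed per gram against F = flow × time / root mass, without scaling to the endpoints. Fit Y = A × (1 − exp(−kF)), letting each condition have its own plateau A and rate k.

Multiply 60% by the 4% curve's gain between 50 and 100 minutes. If it has flattened, expect a gain near 1.1, reaching only two thirds of your target. You need about 1.7.

Re-extract the residue at 12%, because empty late fractions do not prove that the root is clean. If the plateau is too low, vary ethanol and temperature together until it clears your target, then set the time.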